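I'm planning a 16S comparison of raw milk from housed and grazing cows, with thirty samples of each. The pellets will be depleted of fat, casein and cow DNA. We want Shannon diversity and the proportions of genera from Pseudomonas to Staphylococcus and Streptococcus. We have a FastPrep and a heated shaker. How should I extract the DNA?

Most people would worry about host DNA, but your depletion covers that. I'd look at how differently your targets are packaged. When a method has to get through a covering, the best-covered things seem scarcest. In fish retinas, cells under leftover eye jelly stain faintly, which probably turns a dense band into apparent patches.

Your covering is probably the bacterial wall. Even hard beating alone can understate Staphylococcus, Streptococcus and diversity with normal-looking yields, potentially blurring a grazing effect.

So begin with lysozyme plus 100 U mutanolysin (30 minutes, 37 °C), add proteinase K (30 minutes, 55 °C), heat for 10 minutes at 70 °C, then beat and column-purify. Evidence across labs is inconsistent, so check some replicates without enzymes. Harsher beating needn't be truer: try gentle and hard settings on a whole-cell mock containing both genera, Gram-negatives and Corynebacterium, and pick whichever lands nearest its stated composition.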